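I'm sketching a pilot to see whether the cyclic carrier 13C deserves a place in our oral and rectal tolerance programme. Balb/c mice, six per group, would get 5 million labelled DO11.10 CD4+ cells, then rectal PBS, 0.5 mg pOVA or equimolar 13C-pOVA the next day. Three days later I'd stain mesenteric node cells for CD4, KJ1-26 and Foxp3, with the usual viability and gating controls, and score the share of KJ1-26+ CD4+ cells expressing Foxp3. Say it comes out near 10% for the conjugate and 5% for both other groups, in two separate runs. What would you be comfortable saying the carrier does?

The measurement is a ratio, so it can rise through a gain of Foxp3-positive cells or a loss of Foxp3-negative ones. Antigen given without adjuvant can delete responding T cells, which makes the denominator worth examining. Starting from 5 regulatory cells and 95 others, reaching 10% by loss alone requires the 95 to fall to 45, with the regulatory cells spared. Three days after a single mucosal dose, responding cells are usually being retained and dividing in the draining nodes, and contraction mostly comes later. A net selective loss of more than half is therefore unlikely. The label will show whether the cells have divided, and counts from the same samples will show whether their numbers have held up.

The origin of the Foxp3-positive cells is less certain. Unless the donors are RAG-deficient or the cells are depleted beforehand, a DO11.10 transfer contains some existing regulatory cells, as the 5% in the PBS group suggests. Roughly one extra division of those cells relative to the rest would double their share. That is as plausible as new conversion, but either would be a real enrichment and useful in a tolerance programme.

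The equimolar free peptide is the right comparator for asking whether conjugation adds anything. Since it leaves the share at baseline, a doubling in both runs is reasonably attributed to attaching 13C.

It would be fair to say that coupling pOVA to 13C roughly doubles the proportion of Foxp3-positive cells among antigen-specific CD4 cells in mesenteric nodes three days after rectal delivery. That earns the carrier a place in further work, with cell counts and division profiles reported alongside. Claims of new conversion would need Foxp3-negative input cells, and claims of tolerance would need a later antigen challenge, with the oral route tested separately.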